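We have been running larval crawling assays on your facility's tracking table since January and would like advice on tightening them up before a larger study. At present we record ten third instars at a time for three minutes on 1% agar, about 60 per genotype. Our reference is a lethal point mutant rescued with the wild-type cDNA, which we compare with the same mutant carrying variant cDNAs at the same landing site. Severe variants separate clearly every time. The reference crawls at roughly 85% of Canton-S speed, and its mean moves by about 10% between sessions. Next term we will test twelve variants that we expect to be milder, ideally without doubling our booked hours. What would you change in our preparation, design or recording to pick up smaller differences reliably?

I would first spread every genotype across sessions, since a 10% session shift could hide a mild defect. Your rescue at 85% of Canton-S is probably a sound reference, but compare it once with background-matched wild type, as partial rescue can mask mild defects. If it still lags, check whether the transcript encodes a second protein. This is uncommon, but a point mutation can deplete both, so blot for the partner and, if it is low, rescue with both coding sequences.

1. Run one plate per variant and three reference plates per block, in random order, over six to eight days. Drop Canton-S and a severe variant to occasional checks.
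2. Tighten staging with four-hour egg collections and about 50 larvae per vial at 25°C. Test feeding third instars at a fixed age and time of day, checking for developmental delay.
3. Pour equal agar volumes, dry plates identically, and keep the surface within 1°C, since the table's lighting can warm it.
4. Keep three-minute recordings, after a rinse and a minute's acclimation. Prepare the next plate during each run to save booked time.
5. Extract speed during straight runs, pausing and body length separately, because mean speed blends them.
6. Fit a mixed model with session and plate as random effects, using Dunnett's comparisons against the reference.

Use your existing recordings to estimate power. If individual speeds vary by 20%, 60 larvae per genotype detects about a 10% difference at best, and 5% needs four times as many. I would therefore screen all twelve, then spend any extra hours retesting the best three or four candidates from fresh crosses.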